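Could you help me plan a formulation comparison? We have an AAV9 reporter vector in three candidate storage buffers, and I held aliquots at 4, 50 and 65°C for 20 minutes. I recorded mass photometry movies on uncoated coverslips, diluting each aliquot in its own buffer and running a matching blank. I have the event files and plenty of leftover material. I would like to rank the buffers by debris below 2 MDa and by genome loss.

First, export the events with negative masses included. Capsids that touch and leave glass can generate broad low-mass counts, so your ranking could reflect adhesion. Blanks lack capsids and cannot correct this.

For each condition, count binding and unbinding in mirrored capsid windows and calculate U = unbinding/(binding + unbinding). Values near 0.5 mean reversible contact, and values near zero mean sticking. If counts from 0 to 2 MDa and from −2 to 0 MDa both track U, suspect background. Do not subtract the negative side or the cold control. Heating can make capsids stick, so damaged aliquots may look cleanest. This explanation is inferred from rAAV8 in PBS, so check it in each of your buffers.

Next, digest aliquots with nuclease to see whether genome-sized peaks are free DNA. Report fragments only if sedimentation velocity at 230 and 260 nm supports them.

Finally, assess genome loss using verified empty-free stock, or track both capsid populations against spiked pBR322 on APTES-coated glass. Preferential loss of full capsids also raises the empty fraction.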